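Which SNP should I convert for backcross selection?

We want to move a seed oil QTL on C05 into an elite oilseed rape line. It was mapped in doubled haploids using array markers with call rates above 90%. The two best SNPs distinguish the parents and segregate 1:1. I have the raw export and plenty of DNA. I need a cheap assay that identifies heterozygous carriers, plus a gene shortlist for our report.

The usual route is to turn the peak SNP into a C-specific assay, but that assumes both parents have the C segment. One may carry a duplicate of the A homoeologue in its place. An array probe can then apparently read A as the other allele and map perfectly, whereas your new assay would see only one parental chromosome and miscall heterozygotes. The first two steps below matter most.

1. Sort the raw export by physical position, including everything your filter removed. Look for adjacent markers failing in one parent and the same half of the lines. Two good SNPs inside that block do not rule out loss. Score the block as present or absent and compare oil content between the groups.

2. Amplify both parents with primers that bind both homoeologues and flank bases distinguishing them. Sanger sequence the products. Double peaks at those bases indicate both copies, and A-only peaks suggest C is missing.

3. Map long reads, at roughly tenfold coverage, to a contiguous assembly, ideally from the intact parent. Exclude secondary alignments and divide regional depth by the chromosome average. Replacement gives about zero on C and two on A. Simple deletion gives zero and one.

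4. For a replacement, find border reads that switch subgenome. Split them into 15-mers, drop those shared by A and C, and locate the switches with the remainder. Confirm both junctions by PCR and sequencing. Use one junction as your selection assay, after validating it on known heterozygotes such as the F1.

5. List all lost, duplicated and interrupted genes, searching the sequence for unannotated homoeologues. Compare sequence and expression copy by copy, because total expression can rise despite a loss. Naming the causal gene will take functional tests.

Evidence for concealed replacements is limited, and their frequency is unknown. If neighbours call normally and both copies have normal depth, convert your SNP as planned. Scattered failures usually mean poor DNA or probe mismatches.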